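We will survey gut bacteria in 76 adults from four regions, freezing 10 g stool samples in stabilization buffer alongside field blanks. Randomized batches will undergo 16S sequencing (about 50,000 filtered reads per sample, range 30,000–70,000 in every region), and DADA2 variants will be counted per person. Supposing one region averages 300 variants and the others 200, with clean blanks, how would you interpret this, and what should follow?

DADA2 needs repeated reads to recognize a variant, so deeper sequencing recovers more rare ones. Could read number explain the gap? The richer region would need substantially deeper sequencing, yet every region spans the same range and batches are randomized. At 30,000 reads, a variant at 0.1% abundance already yields about 30 reads, and further sequencing brings diminishing returns. Depth is very unlikely to produce a 50% excess.

I would interpret this as greater detectable gut bacterial richness in that region, with the clean blanks arguing against contamination. Next, estimate the difference with a confidence interval, identify which taxa supply the extra variants, and examine associations with diet, antibiotic use and lifestyle.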